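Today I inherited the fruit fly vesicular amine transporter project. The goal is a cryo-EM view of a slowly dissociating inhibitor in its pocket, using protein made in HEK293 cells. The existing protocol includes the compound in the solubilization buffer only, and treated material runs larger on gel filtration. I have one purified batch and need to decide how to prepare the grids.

The usual move would be to freeze the larger species as the drug complex. Yet it could be empty transporter stuck to a human protein assembly, so I cannot infer binding or oligomerization. Even very persistent inhibitors can be absent after drug-free columns. I will give half my batch excess compound, at 100 µM for two hours on ice, since binding may need no gradient. Published experience is uneven, so I will compare its pocket density with the other half's. I will also check the peak for host proteins by mass spectrometry.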